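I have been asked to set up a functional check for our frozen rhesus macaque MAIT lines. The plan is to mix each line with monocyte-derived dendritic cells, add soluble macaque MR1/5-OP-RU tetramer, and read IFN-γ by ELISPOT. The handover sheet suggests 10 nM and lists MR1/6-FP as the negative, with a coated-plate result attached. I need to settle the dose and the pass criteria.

That attached result only tells me about direct recognition. Dendritic cells take up tetramer, and with them concentrated MR1/6-FP can activate T cells that ignore it on plastic. I could end up failing good lines for a positive control well that was supposed to be negative. The effect is known from one clone and has no established cause, so I have to test whether macaque cells show it.

I will run both tetramers at matched doses from 0.01 pM to 10 nM, always with dendritic cells. Both cell types without reagent will define background. I will give 6-FP its own curve and look for a late rise.

For 5-OP-RU, I will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope. The midpoint could lie below 1 pM. If 6-FP climbs without leveling off, I will record where it starts, then try coated reagent, omitting dendritic cells, and anti-MR1 versus isotype across doses.

A pass will require a clear 5-OP-RU response at an unsaturated dose where 6-FP stays at background with those same dendritic cells.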